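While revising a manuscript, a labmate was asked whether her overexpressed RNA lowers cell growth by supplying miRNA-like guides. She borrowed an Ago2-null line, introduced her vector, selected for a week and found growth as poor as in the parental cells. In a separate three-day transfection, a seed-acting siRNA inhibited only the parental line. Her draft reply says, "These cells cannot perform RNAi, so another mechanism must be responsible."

The weak point is "cannot perform RNAi." She has shown that the cells resist one transfected duplex, whereas her own RNA was transcribed inside them for a week. Those conditions can give opposite answers, with the siRNA inert and vector-driven shRNAs still effective. The remaining Argonautes are a plausible reason, as seed-mediated silencing does not depend on cleavage. Nobody knows how common the split is, and results from different groups conflict, so she should look for it in the borrowed line.

That means repeating the week-long protocol with a minimum of two validated seed-acting hairpins and a scrambled one in similar vectors. After confirming expression, she should measure growth relative to the matching negative control, separately for parental and null cells.

Hairpins that go quiet in the null line, while her RNA keeps working, would justify arguing against RNAi. Hairpins that keep working would mean this line cannot settle the question, and she would need broader Argonaute removal, fresh controls and an Ago4 measurement. Her present data justify only replying that the effect does not need Ago2 there.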